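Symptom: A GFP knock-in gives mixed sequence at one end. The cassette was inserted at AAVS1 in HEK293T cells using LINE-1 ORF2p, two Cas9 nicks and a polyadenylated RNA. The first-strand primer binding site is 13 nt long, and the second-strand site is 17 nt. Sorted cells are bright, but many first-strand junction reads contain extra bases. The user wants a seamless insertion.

Remedy: Lengthen both binding sites to about 30 nt. A short perfect match does not fix the starting point, because ORF2p prefers poly(A), accepts mismatched primers and apparently begins on the tail. Sorting cannot help, since these alleles still express GFP. Expect clean first-strand reads to rise from around half to around 80% with little change in efficiency. Avoid 50 nt, which can lower yield. Support for these lengths comes from one locus, so resequence each junction afterward and divide its indel-free reads by all its quality-passing reads.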